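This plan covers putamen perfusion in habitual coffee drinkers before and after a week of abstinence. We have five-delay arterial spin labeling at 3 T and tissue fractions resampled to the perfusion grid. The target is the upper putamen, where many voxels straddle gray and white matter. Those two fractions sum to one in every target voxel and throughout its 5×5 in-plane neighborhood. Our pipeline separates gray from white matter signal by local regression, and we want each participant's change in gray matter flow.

Difference images arise when a scan with magnetically labeled blood is subtracted from a control scan. Each voxel then holds the label delivered to its compartments, weighted by their volumes.

Where those compartments include cerebrospinal fluid (CSF), it belongs in the regression by default. Labeled water persists in it, and ignoring that raises cortical estimates by about 10% and choroid plexus estimates by about 30%. Its coefficient also collects arterial signal and is no measure of exchange.

Here, however, gray and white matter fill every voxel entering the fit. There is no fluid signal to misassign, and a CSF column would contain only zeros. The existing pipeline is appropriate.

We will fit and subtract the arterial component as usual. At each delay, we will estimate the pure gray and white matter signals, m, from their fractions, p, using least squares on ΔM = pGM·mGM + pWM·mWM across each neighborhood. We will fit the Buxton model to mGM, average flow over the target, and compare the two visits within participants.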